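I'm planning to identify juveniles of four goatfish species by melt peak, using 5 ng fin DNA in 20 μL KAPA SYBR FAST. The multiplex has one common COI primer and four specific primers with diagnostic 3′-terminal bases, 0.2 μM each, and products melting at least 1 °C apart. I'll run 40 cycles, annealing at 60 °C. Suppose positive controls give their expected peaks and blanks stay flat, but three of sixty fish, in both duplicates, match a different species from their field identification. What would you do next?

A single 3′ mismatch slows extension without abolishing it, so over 40 cycles a specific primer could amplify the wrong species. To change an identification, however, that product would have to displace the correct one. The matched primer is in the same tube, starts amplifying immediately and draws on the same common primer. A mismatch delay of even five cycles leaves the wrong product roughly thirtyfold behind. Each positive control also exposes its DNA to all three mismatched primers, so clean, expected peaks at comparable input directly test this concern. General leakiness should produce secondary peaks across many fish, and explains three clean switches poorly.

That protection weakens if a fish has no matching primer, because it carries a variant binding site or belongs to a fifth species. Mispriming could then go unopposed, although it would usually give a late Cq. A variant would need to disable the correct primer or create a match to another, which is possible but unlikely in three fish if the diagnostic sites are well conserved.

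Melt drift could also matter with peaks only 1 °C apart, but it would take about 0.5 °C to blur a call. Well-to-well variation with clean DNA in one master mix is usually a few tenths of a degree at most, and agreeing duplicates aligned with a control peak argue against it. By comparison, misidentifying 5% of juvenile goatfish by eye is entirely ordinary, since their distinguishing features are still developing.

The likeliest reading is that the three fish were misidentified in the field. The next step is to confirm that their peaks are single and their Cq values typical, then Sanger sequence COI from a fresh extraction of each, using universal barcoding primers and voucher-backed references. The sequences will most likely agree with the melt calls, in which case the records should be corrected and the assay kept as designed.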